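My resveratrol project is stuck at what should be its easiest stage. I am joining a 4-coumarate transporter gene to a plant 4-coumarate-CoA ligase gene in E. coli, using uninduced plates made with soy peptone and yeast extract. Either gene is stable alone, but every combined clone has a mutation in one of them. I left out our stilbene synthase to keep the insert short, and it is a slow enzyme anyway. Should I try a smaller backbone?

Put the stilbene synthase back and assemble all three genes together. Size is probably less important than giving CoA a way out. Uninduced cells may express enough transporter and ligase to turn stray acids from your plates into dead-end thioesters, starving themselves of free CoA. The synthase liberates it using endogenous malonyl-CoA, and slow turnover may suffice for so little substrate.

This reasoning comes from benzoate and is untested for coumarate, so compare recovery with and without the synthase. Check that the resulting clones still import and activate the acid.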